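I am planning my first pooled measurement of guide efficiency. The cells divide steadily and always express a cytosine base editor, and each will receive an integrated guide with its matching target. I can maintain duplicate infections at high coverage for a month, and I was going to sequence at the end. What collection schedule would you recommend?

A month-end measurement could make good guides look weak. After about three weeks, editing can drop and duplicates can disagree despite high coverage, plausibly because cells with little editor activity overtake permanently edited ones.

Aim for days 10, 14 and 17. Evidence for that window is limited to one line, so bracket it with days 3, 6, 21 and 27. Find consecutive harvests near peak editing where duplicates and adjacent days agree, excluding any later decline. Across those harvests, calculate summed edited reads over summed total reads for each guide and position, separately per infection.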